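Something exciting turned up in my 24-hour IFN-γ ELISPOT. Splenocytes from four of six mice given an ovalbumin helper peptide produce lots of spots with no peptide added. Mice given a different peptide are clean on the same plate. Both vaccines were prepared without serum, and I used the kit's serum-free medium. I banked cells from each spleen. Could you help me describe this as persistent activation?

Claiming persistent activation now could mistake a response to the medium for biology in vivo. Kit medium can stimulate just one group's cells, even with serum-free vaccines. Thaw both groups and split each sample between kit medium and protein-free RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and penicillin-streptomycin. Repeat your assay in both with no, irrelevant and matching peptide. If background returns only in kit medium while matching-minus-no-peptide counts survive, use RPMI for everyone. If everything fades, check viability and a positive control. Background in both makes activation more plausible without proving it.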